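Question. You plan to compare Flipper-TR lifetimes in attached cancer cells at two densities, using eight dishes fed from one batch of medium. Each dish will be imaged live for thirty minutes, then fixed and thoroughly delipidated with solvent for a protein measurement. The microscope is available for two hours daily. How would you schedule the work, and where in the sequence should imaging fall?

Model answer. Differences in serum lipids would ordinarily be a concern, but all dishes share their medium.

The timetable is constrained by measuring before a destructive treatment. Such constraints can be unnecessary when the detected feature endures, as collagen IV's mass spectrometry signal endures collagenase, probably through resistant end domains. Indeed, prestained cells fixed with paraformaldehyde alone can retain Flipper-TR lifetime differences, allowing imaging afterwards.

However, something must remain to carry the signal. This probe reports packing within a lipid bilayer, and delipidation removes that bilayer, so the finished dishes hold nothing for it to report. Attached cells at steady density are also easy to measure alive. Keep imaging first, as planned. Book two days, stagger seeding to match culture age, and image two dishes of each density per day in alternating order.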